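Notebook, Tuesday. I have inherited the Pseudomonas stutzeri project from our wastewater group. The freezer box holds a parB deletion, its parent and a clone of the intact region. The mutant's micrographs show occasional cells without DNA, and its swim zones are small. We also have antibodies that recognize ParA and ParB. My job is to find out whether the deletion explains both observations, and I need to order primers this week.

I could wrongly clear parB if I simply inserted the clone, saw normal bands and found the defects still there. In P. aeruginosa, an integrant can have apparently correct amounts of both partners and still fail at segregation and movement. Balance or timing may be responsible, though nobody has established that. The observation is limited to one allele and background, so my species could be more forgiving.

I will therefore design primers for putting the original locus back exactly. I need homology on each side of the deletion and a sacB backbone. After integration I will select on sucrose, then check by PCR and sequencing that the deletion, duplicate sequence and backbone are absent.

I will save the intermediate to learn whether it rescues here. All four strains get the same medium and harvest phase, swim plates, and counts of at least 5,000 cells. If the repaired strain recovers, I can assign the defects to that region, although effects through ParA or neighboring genes stay open. If it does not, I will start looking elsewhere in the genome.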